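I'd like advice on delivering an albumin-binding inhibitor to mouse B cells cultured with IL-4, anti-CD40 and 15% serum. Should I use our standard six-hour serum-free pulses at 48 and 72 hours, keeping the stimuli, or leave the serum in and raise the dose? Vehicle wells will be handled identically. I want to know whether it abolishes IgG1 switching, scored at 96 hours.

Taking out a complex ingredient removes all its incidental benefits too, and the weakened response can be misread as inhibition or leave too little signal to inhibit. For that to mislead you, though, the response you score must depend on what went missing.

These cultures do lose something during the pulses, namely serum glucocorticoids, and your IgE-positive fraction will probably drop as a result. But you're asking about IgG1, which barely changes on that schedule. Your vehicle wells will retain a strong response, against which abolition would be obvious.

Use the standard pulses, with no added steroid. Raising the dose in serum would only leave you unsure how much inhibitor was free. Wash the cells back into complete medium after each pulse, and compare IgG1 with vehicle as planned.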